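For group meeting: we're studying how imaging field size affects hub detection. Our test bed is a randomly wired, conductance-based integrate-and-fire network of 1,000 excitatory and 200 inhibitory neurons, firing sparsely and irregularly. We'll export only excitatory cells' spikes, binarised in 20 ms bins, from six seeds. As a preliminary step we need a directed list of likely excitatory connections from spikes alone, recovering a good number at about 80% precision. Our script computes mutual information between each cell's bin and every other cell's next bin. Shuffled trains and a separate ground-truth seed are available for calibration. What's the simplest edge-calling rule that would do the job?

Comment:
The easiest option would be to keep every pair that beats its shuffled score, so let's see what that would select. Shuffling tests independence, and cells in a recurrent network can be dependent without sharing a synapse. With about a million ordered pairs, most unconnected, significance won't deliver 80% precision. Our cutoff has to come from the ground-truth seed, and it should transfer reasonably because all seeds share the same wiring statistics.

Could we just threshold raw mutual information there? The 20 ms bins lose interactions that finish within one bin, but others straddle the boundary, and we only need a good number of edges. A more awkward feature is that mutual information rewards suppression as well as excitation. Our interneurons still operate even though we don't export them, so one excitatory cell can predict another's silence. Sparse firing limits that signal for quiet pairs, but active pairs could score well. Requiring more lagged coincidences than chance removes them using counts we already have.

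We also can't assume that equal scores mean equal evidence for a synapse. Cells that fire more, or follow population fluctuations closely, tend to score higher with nearly everyone. Their unconnected partners could crowd the top of the ranking, forcing a cutoff so strict that few edges remain. Those errors would also cluster on particular cells and resemble hubs, which matters for our eventual question. Comparing each pair with its own sender's and receiver's backgrounds should remove much of this, although some specific common input will remain.

So we'll use one threshold with two cheap adjustments. We'll standardise each score against its row and column and average the two values, then discard pairs whose lagged association is negative. We'll take the loosest cutoff giving 80% precision on the calibration seed and freeze it for all six. We're fairly confident that precision will carry over, though the number of edges recovered will depend on recording length.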